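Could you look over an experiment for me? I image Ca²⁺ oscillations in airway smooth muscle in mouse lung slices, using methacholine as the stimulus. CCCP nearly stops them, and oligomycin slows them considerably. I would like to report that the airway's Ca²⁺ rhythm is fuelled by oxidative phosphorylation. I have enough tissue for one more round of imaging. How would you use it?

The standard reasoning treats matching effects of CCCP and oligomycin as proof of ATP dependence, but oligomycin can also silence oscillations by generating reactive oxygen species (ROS). CCCP may reach the same endpoint by collapsing the mitochondrial potential.

Spend your slices on six groups: vehicle, 1 µM CCCP and 1 µM oligomycin (20 minutes), each alone or with the mitochondrial antioxidant MitoTEMPO at 10 µM. Work out 1 − after/before for each airway's spike frequency, average within mice, and test whether the antioxidant reduces that value. Use Welch's test if the groups come from different mice. In parallel slices, measure total ROS and superoxide, and confirm with TMRE that oligomycin leaves mitochondria polarized.

If oscillations are preserved under oligomycin but not CCCP, that argues against your proposed conclusion. If both groups improve, suspect ROS in both. If neither does, make sure the antioxidant worked, then assay ATP.

This mechanism comes from arterial work, where findings are inconsistent, so let your slices show whether it applies to airways.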